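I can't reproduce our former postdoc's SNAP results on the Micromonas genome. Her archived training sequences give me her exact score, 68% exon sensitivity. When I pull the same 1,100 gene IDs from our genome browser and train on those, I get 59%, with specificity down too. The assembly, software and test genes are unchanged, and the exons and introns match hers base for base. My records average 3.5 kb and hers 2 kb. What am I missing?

You're almost certainly exporting more flanking DNA than she did. If the exons and introns match, the extra 1.5 kb per record must lie outside them, probably because the browser adds upstream and downstream sequence.

That alone can cause a drop this large in both sensitivity and specificity, probably because SNAP trains its intergenic model on the unannotated parts of each record. Micromonas is so gene-dense that an extra 750 bases or so on each side will often run into neighbouring genes. Their coding sequence may then be learned as background, weakening the contrast between coding and noncoding DNA, and even gene-free flanks may shift the background's composition. Nothing fails validation, because the genes you annotated are still correct.

Her archive will tell you what to use. For each record, measure the distance from the start of the sequence to the first coding coordinate, and from the last coding coordinate to the end. A constant distance gives you her padding, while variable distances suggest she trimmed at neighbouring genes or used transcript boundaries. Cut your records to match, shift the ZFF coordinates accordingly, and retrain in a clean directory. A return to 68% confirms that the flanks were responsible, and overlapping the removed sequence with the full annotation will show how much was coding.

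For a quicker first try, rerun fathom -categorize and fathom -export with 250 in place of the commonly used 1000, which handles the coordinates for you. Keep some flank, since SNAP needs intergenic examples and the context around starts and stops. Bear in mind that fathom only knows about the genes you give it, so for future sets, clip the flanks against the complete annotation.

If a gap remains with matching boundaries, compare the two FASTAs directly for Ns and lowercase in the flanks, as the browser may serve a differently masked version, and check that the same number of genes reaches export.ann. Her archived set is fine to use meanwhile. Once it matches, save the flank rule alongside the HMM. If you train another gene finder, choose its flank separately, since the best length for SNAP may not suit it.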